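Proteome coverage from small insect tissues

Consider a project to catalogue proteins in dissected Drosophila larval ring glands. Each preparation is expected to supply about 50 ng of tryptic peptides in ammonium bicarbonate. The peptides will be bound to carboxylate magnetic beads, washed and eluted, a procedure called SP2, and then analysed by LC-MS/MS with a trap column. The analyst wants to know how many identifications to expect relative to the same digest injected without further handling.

A count taken straight from this workflow could understate what the glands can yield. With nanogram Arabidopsis digests on a trap column, plain SP2 gives fewer identifications than unprocessed digest. Adding mixed-length polyethylene glycol (PEG) first more than cancels the loss: at 10 ng, expect 0.1% PEG to give about a tenth more identifications than no processing. Hydrophobic peptides profit most, so PEG probably reduces adsorption to surfaces during or after clean-up. For fly material, the loss is a risk and the gain needs checking, as follows.

1. Pool spare digest and divide it into replicate 50 ng portions for four groups.
2. Dissolve equal parts PEG 200, 400, 600, 3000, 4000 and 8000 in water to 2% in total. Dilute some to 1% and some to 0.1%.
3. For three groups, combine 13.5 µL of digest with 1.5 µL of water, 0.1% PEG or 1% PEG. The final concentrations are 0, 0.01 and 0.1%. Leave the fourth group unprocessed.
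4. Add 6 µL of beads at 50 µg/µL to each portion being cleaned, followed by 399 µL of acetonitrile. Allow binding, collect the beads on a magnet and remove the liquid.
5. Wash twice with 500 µL of acetonitrile, then elute twice with 54 µL of 2% acetonitrile.
6. Bring all four groups to the same final volume and solvent, with 0.001% PEG 20,000 in every vial.
7. Inject through the trap and compare identifications, signal and peak widths.

More additive is not better. For 250 ng of Arabidopsis digest, the net identification gain vanishes at 1% PEG. SDS is no substitute either, since 0.1% leaves a small loss at 10 ng.

Some PEG survives the washes, so keep the trap in place and monitor the instrument during prolonged use. If PEG improves counts and signal without widening peaks, prepare the glands with the lowest dose that achieves the full improvement.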